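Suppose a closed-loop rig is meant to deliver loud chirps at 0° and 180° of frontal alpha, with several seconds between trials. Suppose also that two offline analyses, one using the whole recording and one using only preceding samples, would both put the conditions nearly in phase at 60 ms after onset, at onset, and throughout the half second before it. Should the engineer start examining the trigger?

Write the signal as x(t) = A cos(2πft + θ) + e(t), where θ is the phase actually hit and e(t), the change produced by the chirp, is zero before onset. Correct targeting makes θ differ by 180° between conditions, so their oscillations must be opposite as onset approaches.

After onset, e(t) enters the signal, and the estimators can disagree. With loud sounds, a zero-phase estimate brings well-targeted conditions close together by about 60 ms, while a causal estimate holds them nearly opposite. That pattern would give no reason to touch the rig, provided that both were on target at onset.

Now consider a causal estimate at or before t = 0. Every sample it uses has e(t) = 0, so the chirp cannot have erased a separation. Here that estimate already shows the conditions together, and the zero-phase estimate agrees. It follows that the two sets of trials have about the same mean θ.

The engineer should treat this as a targeting fault and check the target settings, condition codes and output delays before collecting more data.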